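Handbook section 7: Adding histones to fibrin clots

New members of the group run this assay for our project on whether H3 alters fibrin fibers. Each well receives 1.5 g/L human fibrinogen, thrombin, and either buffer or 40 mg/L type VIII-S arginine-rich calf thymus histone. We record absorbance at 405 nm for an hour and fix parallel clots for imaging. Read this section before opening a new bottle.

Tryptic LC-MS/MS profiles of type VIII-S are expected to show mainly H4 and H2 variants, with little H3.

1. Use recombinant H3 for H3 claims, because other histones may cause this powder's effects.
2. Record "40 mg/L mixed core histones" and the lot, because weighing gives no H3 molarity.
3. Profile every lot by LC-MS/MS, because evidence across lots is lacking.
4. Confirm by 15% SDS-PAGE against purified standards, because short H3 peptides can escape detection.
5. Never identify a bottle by turbidity or fiber thickness, because those effects vary too widely.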